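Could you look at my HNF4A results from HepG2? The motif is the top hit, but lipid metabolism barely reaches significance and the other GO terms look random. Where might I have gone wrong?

My best bet, without seeing the files, is that too many genes went into the test. The top motif suggests the ChIP worked, but HNF4A can bind near half the expressed genes, washing out enrichment.

Count your genes first. If there are more than about 3,000, run the strongest 1,000 to 2,000 peaks through GREAT. That also corrects the next suspect, nearest-gene bias towards large loci, which typically produces neuronal and adhesion terms. If you stay with a gene-list test, use HepG2-expressed genes as background.

Then check APOB, APOC3 and MTTP. Clear peaks at genes missing from your list suggest mismatched genome builds or lost identifiers.

If enrichment stays weak, intersect bound genes with public HNF4A knockdown data, since many binding sites have little effect on expression.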